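A kinase with its catalytic site disabled can still give colonies in a yeast two-hybrid test, where growth reports binding between two proteins. This can happen even when the kinase normally promotes binding by phosphorylation, probably because it also holds the partners together physically. Phosphorylation then looks dispensable.

In general, disabling a function reveals little if another process can deliver the same readout. Consider a worked case.

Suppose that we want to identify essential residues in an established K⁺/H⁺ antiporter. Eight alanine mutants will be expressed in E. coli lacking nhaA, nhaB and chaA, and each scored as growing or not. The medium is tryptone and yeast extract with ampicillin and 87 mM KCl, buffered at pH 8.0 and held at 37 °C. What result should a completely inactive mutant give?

The inactive mutant is the counterpart of the disabled kinase, and again growth has another source. Here that source is the host, which tolerates pH 8.0 when given extra potassium, probably by using its remaining transporters. Expect the mutant to grow, although less well than wild type. An essential residue would be scored as dispensable.

Unlike bridging by a kinase, this support can be removed by changing the medium. Leave out KCl and keep pH 8.0, since moving to 8.5 can suppress even cells with functional antiporters. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris, adding no sodium or potassium salts or hydroxides. Read OD600 at 24 hours. Score the mutants only if all strains grow at pH 7.0 and wild type grows at pH 8.0, where empty-vector and Na⁺(Li⁺)-only controls must fail.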